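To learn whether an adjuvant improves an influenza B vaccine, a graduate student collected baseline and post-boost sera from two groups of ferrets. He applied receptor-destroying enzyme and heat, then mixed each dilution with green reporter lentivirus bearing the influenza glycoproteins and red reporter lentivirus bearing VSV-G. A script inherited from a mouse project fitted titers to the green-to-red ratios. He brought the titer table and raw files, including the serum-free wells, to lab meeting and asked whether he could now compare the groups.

The comparison should wait until he has plotted the red channel alone. His script treats VSV-G as untouched by serum, which is reasonable for mice. Serum from ferrets can suppress it nonspecifically, and neither of his treatments rules that out.

A shrinking denominator hides neutralization. Wherever only half the red virus survives, the green virus appears twice as infectious as it is, so 25% would be recorded as 50%. Titers would come out too low, and he cannot assume that the error is equal across animals.

We recommended this order of work.

First, he should recompute each color as 100 × (signal in serum − background) / (serum-free signal − background). Red values that are low in concentrated serum and climb with dilution mean that the ratios must be abandoned.

Second, he should try RdPro as the standard. This modified form of the RD114 envelope is reportedly unaffected by ferret sera. The observation has a narrow basis, and nobody should assume how strong or common the VSV-G effect will be in his colony. He should test both envelopes on several baseline and boosted sera, from the most concentrated dilution to the least, with his own cells, backbone, and pretreatment.

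Third, he should adopt an envelope only if it holds near 100% and shows no drift with dose, using the variation among serum-free replicates as his margin. Acceptance limits follow from that pilot and need revisiting for any new serum source or treatment.

Fourth, he should read the controls together. Falling VSV-G with level RdPro and no baseline activity against influenza leaves the green-only titers valid. A fall in both controls calls for checking cell toxicity or general inhibition. Baseline activity against influenza suggests leftover inhibitors or previous infection.

Finally, he can compare the groups using the validated standard. Should VSV-G prove inhibited and RdPro be unavailable, he can refit the existing green data against serum-free wells and assess specificity from each ferret's baseline bleed.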